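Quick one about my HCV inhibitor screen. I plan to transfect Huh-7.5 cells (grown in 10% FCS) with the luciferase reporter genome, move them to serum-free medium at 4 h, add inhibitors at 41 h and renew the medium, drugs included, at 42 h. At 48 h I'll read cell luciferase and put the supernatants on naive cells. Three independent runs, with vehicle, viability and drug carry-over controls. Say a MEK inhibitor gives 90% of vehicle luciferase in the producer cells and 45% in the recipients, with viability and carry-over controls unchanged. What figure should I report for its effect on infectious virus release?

I'll start with the RNA, which replicates in the producers and makes luciferase. Could 44 hours without serum distort that? It may lower replication and particle yield, but vehicle and drug wells share the treatment, so a general reduction cancels. It would have to push the recipient signal near background to spoil the ratio, which is unlikely with an efficient reporter genome. Serum could change the drug's potency, so I'd state the condition.

Next, some genomes are packaged and exported. Virus released before 42 hours leaves with the old medium, so I collect only what emerges under drug. Particles could stay inside the cells or emerge less infectious, and both would lower my reading, so I can't assign the effect to secretion alone. The drug then travels with the virus to the recipients, but the unchanged carry-over control removes that explanation, just as viability removes cell loss.

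That leaves 45% of the infectivity coming from cells with 90% of the replication signal, and 0.45/0.90 is 0.50. I'd report a 50% reduction, or twofold, in infectious virus release normalised to replication, under serum-free conditions. I'd calculate that ratio within each run and show the raw 90% and 45% alongside it.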